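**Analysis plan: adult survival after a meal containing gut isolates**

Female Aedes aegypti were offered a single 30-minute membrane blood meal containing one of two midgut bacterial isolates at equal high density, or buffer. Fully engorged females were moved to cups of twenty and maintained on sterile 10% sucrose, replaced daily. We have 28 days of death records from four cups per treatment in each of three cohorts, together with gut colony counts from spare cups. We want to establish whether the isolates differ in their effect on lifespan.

**Design assessment.** We will use a standard survival comparison. Oral exposure needs a different design when a dense bacterial suspension in sugar remains the only liquid. Water restriction then contributes to deaths, and can make a mild strain look much closer to a harmful one. The remedy in that case is a separate water feeder, with matched cups lacking it. Our exposure ended after 30 minutes, and all groups then had continuous access to clean sucrose solution, which meets their need for water. No additional arm or adjustment is required.

**Step 1. Assemble the records.** Each engorged female will contribute her treatment, cup, cohort and days from the meal to death. Escapees will be censored when last seen, and survivors at day 28.

**Step 2. Confirm exposure.** We will tabulate the proportion of positive guts and the colony counts for each treatment and cohort, and check that neither isolate was recovered from controls. We will also compare control survival with what is normal for the colony.

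**Step 3. Describe survival.** We will draw Kaplan-Meier curves and give each treatment's median. Where a curve never falls to one half, we will state that the median was not reached and give survival at day 28.

**Step 4. Compare the isolates.** A Cox model will include treatment as a fixed effect and cup as a random effect, stratified by cohort. The primary contrast is between the two isolates. Comparisons with buffer are secondary and will receive a Holm correction.

**Step 5. Check and report.** We will examine whether hazards are proportional, and give estimates by period if they clearly are not. Hazard ratios will carry 95% confidence intervals. Any difference will be read as a difference between the isolates' effects after one blood meal at this dose.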